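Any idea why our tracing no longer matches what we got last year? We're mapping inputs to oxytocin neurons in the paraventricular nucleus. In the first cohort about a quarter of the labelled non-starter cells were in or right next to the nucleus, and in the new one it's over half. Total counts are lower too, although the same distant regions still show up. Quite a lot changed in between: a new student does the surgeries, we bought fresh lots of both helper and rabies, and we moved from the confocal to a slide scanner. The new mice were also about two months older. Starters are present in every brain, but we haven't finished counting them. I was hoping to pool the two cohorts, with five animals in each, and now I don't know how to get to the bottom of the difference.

My best bet is weaker spread from the new virus lots, possibly with more direct local infection through TVA leak. Even unchanged leak takes a larger share when true inputs fall. Next come off-target injections and the scanner missing dim cells. Age is less likely.

First, rescan some old slides on the scanner. If counts drop or starters lose their helper signal, reimage on the confocal. Then finish counting and mapping starters, and compare local and distant cells per starter. Fewer distant cells per starter suggests poor spread, excess local cells suggest leak, and displaced starters suggest surgery, which dye injections can correct.

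Test the new lots, and the old if available, in several Cre-negative mice with matched doses and survival time. If cells appear, subtract each mean from that cohort's local counts only, and dilute the helper in future. If spread is poor, compare old and new lots with one surgeon.

Don't pool yet. If the difference persists, report the cohorts separately.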